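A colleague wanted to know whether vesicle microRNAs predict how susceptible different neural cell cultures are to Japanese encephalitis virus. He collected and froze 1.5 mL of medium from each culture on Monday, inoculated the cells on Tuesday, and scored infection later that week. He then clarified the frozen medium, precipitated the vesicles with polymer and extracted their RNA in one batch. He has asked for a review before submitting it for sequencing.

The preparation is appropriate. Had he harvested after infection, virions would have precipitated with the vesicles, and their RNA could have distorted the profiles of the most susceptible cultures. Such medium would warrant testing RNase A digestion at 56°C, with a clearing spin before adding polymer. His medium was already in the freezer a day before the cells met the virus, so it contains no virions from that infection. Heating would offer no benefit here. He should sequence the RNA he has and relate normalised microRNA abundance to the later infection scores.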